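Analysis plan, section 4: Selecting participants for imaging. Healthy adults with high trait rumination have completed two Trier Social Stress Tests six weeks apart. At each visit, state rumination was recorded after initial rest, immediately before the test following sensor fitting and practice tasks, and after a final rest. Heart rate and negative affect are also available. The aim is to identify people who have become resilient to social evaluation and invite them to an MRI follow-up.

Finishing below the initial score will not qualify anyone as resilient. On repetition, about a third may do so reliably, possibly declining before stress begins, and reliable increases can become rare despite continued arousal.

We will first calculate (post − pre) / (SD × √(2 × (1 − r))) against both earlier ratings at each visit, using one baseline SD and reliability r. Increases above 1.96, decreases below −1.96 and unchanged cases will be counted separately. If both second-visit comparisons show increases near 2.5% and no mean rise, we will suspend selection, because resilience would be indistinguishable from failed induction.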